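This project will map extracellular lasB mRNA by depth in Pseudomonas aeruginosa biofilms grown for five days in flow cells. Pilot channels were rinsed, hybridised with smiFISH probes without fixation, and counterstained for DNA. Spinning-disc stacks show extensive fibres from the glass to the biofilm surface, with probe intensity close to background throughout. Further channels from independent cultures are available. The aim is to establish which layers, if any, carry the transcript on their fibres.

A quick reading would declare every layer free of lasB, although undigested fibres are expected to look empty even when they carry it. Their DNA is complexed with the RNA and obstructs hybridisation. We will therefore estimate depth profiles only after controlled, partial digestion.

**Calibration.** Matched channels will receive RNase-free DNase I at 0, 0.02, 0.05 or 0.1 mg/mL for 30 minutes at 37°C, in CaCl2-supplemented 100 mM Tris, pH 7.5, with 25 mM MgCl2. We expect a working dose of 0.05–0.1 mg/mL, but that range is not established for flow cells. We will select the lowest concentration that yields distinct labelling while preserving fibre continuity.

**Labelling.** One nuclease-free water rinse will precede 15 minutes in fresh 40% formamide and 1× SSC at 22°C. Channels will then be filled with FLAP-annealed probes, sealed and kept dark overnight at 37°C. After gentle washing, they will receive 2 µM TOTO-1 for 15 minutes.

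**Controls.** Knockout, scrambled-probe and FLAP-only channels will undergo the selected digestion. Sense probes will test for binding to newly exposed DNA. An ssrA probe should mark cells and leave fibres unlabelled.

**Measurements.** Contrast will be set on fibres, because dead cells are much brighter. For each depth band, we will record probe intensity, continuity and the thresholded Manders coefficient, defined as probe intensity within extracellular DNA pixels divided by all probe intensity. Independent cultures will be the replicates, and enzyme-free channels will provide the structural reference.

**Interpretation.** All comparisons will share one enzyme lot, dose and incubation time. Results will be reported as accessible lasB in partly digested matrix. Enzyme and probes may penetrate unevenly, so we will inspect each layer across the dose series. A layer that remains dark or loses its fibres will be reported as unresolved.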